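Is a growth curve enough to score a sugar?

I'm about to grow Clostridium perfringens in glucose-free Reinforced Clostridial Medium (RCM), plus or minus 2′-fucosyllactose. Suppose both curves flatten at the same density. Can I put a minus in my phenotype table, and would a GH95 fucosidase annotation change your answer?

Matching curves arise in RCM even with capable C. perfringens strains. They plateau early and leave most of the sugar, yet consume it in yeast-Casitone medium. Nobody knows why.

Compare 48 h yeast-Casitone cultures with and without 1% sugar, including a blank and a known consumer. Look for substrate disappearance alongside added growth or acid.

GH95 justifies more media after that mainly if the gene is intact and comes with a secretion signal or a fucosyllactose transporter, so search for both. Leave the cell empty until you have the yeast-Casitone result.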